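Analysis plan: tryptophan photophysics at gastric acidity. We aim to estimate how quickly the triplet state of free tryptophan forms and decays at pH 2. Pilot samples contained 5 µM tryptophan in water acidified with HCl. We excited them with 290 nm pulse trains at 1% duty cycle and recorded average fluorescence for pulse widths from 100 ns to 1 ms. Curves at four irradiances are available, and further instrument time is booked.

Rates will come from new samples containing 40 mM HEPES, titrated to pH 2 before dilution to volume. In HCl alone, fluorescence rises over about 0.5–10 µs, apparently because excitation converts dim cations into brighter zwitterions. This opposes the triplet decay, so fitting the pilot curves would underestimate or miss the triplet. HEPES makes the rise negligible even this far outside its buffering range, evidently by accelerating proton exchange.

We will first compare 0–40 mM HEPES at maximum irradiance. The rise must disappear and the shape must stop changing, because a decay can conceal a residual rise.

We will then record at 5–90 kW/cm², including a deoxygenated sample, and fit globally with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, triplet build-up is b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. With triplet decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt). We will use the lifetime at pH 2, since assuming 3 ns underestimates kisc up to threefold.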